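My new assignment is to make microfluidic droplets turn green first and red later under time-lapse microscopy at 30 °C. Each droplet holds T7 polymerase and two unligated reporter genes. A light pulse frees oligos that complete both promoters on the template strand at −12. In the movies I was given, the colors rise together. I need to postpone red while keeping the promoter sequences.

Using less polymerase would delay green too, so I will move red's nick to the other strand. Template nicks at −12 allow nearly intact speed, while non-template nicks roughly double response times. Green keeps its continuous non-template strand. Red gets a continuous template strand, with its activator, at least equimolar, completing the non-template side at −12. That factor is only loosely established, so I will image both versions of red alongside intact and activator-free droplets, comparing early slopes and half-response times. Final frames could be saturated and hide the delay.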